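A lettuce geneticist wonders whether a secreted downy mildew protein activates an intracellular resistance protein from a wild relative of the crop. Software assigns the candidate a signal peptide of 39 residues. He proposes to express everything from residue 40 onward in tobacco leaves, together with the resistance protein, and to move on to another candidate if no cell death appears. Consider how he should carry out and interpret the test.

The 39-residue prediction stands out, because signal peptides usually span about 15–30 residues.

Question 1. Would a healthy leaf justify moving on?

No. Genuine flax rust effectors can lose most or all of their cell death activity in flax and tobacco when the predicted signal peptide is omitted. Cutting away needed residues and poor accumulation are both possible reasons. Whether downy mildew proteins behave alike is unsettled, so he should regard one negative construct as inconclusive.

Question 2. Why not simply substitute the complete protein?

That exchanges one blind spot for another. In flax, a rust effector can fail at full length and respond once its signal peptide is removed. The two forms belong in the same experiment.

Question 3. What should he build, and how should he decide?

He needs the complete protein, his proposed mature form, intermediate deletions such as 20, 26 and 32 residues, and a second predictor's boundary. All go into one 35S vector with start and stop codons. He should keep the candidate if any of them kills tissue only when the resistance protein is present.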